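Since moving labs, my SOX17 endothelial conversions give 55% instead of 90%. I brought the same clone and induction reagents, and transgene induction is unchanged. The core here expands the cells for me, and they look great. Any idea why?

My best bet is that the core grows the cells in a different medium from your old lab. Cultures can look excellent and induce SOX17 normally while differing in how readily they become endothelium. I would consider these causes, in order:

1. The maintenance medium or matrix has changed. E8, mTeSR1, mTeSR Plus and StemFlex are not necessarily interchangeable before differentiation. Cells kept in albumin-free E8 can convert much more completely with SOX17 and FGF2 than cells from mTeSR1, so that switch alone could explain your drop. The reason is unclear, and the effect may vary by line. Get the core's actual protocol, compare it with yours, and restore your old combination for about three passages.

2. The cells reach you in a different state. Confluence, clump versus single-cell passaging, weekend feeding and ROCK inhibitor exposure can all affect the response. Do the last passage yourself, feed daily, and induce at your old counted density and interval after plating.

3. Expansion has selected a variant. Changes such as a 20q11.21 gain can give attractive cultures that differentiate poorly, and can escape routine karyotyping. Return to an early vial, and check the core's stock by SNP array or targeted copy number assay, along with a mycoplasma test.

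4. Something local differs in the conversion or readout. Check incubator CO2 and oxygen, plate coating, harvest enzyme and gating, especially if you previously used low oxygen.

The quickest informative test is to thaw a vial frozen before the move and take a culture from the core, then grow each under both your old conditions and the core's. After three passages, convert all four together with the same reagents, ideally twice. If efficiency follows the culture conditions, it is one of the first two causes, and you can swap components individually, starting with the medium. If it follows the stock, replace the core's bank. If all four stay near 55%, look at the fourth cause, starting by running fixed cells from your old lab on your new cytometer.

Once you recover 90%, bank plenty of vials and give the core a written expansion protocol that names the medium and sets a passage limit. Until then, CD31 or CD34 bead enrichment should keep experiments moving.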